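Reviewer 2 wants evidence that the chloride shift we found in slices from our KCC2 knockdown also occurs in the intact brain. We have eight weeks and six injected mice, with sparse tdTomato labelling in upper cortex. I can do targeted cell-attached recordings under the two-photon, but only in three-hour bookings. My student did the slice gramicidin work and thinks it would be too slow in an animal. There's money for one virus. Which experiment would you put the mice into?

I'd use targeted gramicidin recordings with optogenetic GABA release, measuring the GABA reversal directly. Mixed fresh at 80 µg/mL into 37 °C internal, gramicidin can perforate cortical neurons within ten minutes of sealing. Abandon patches still above 100 MΩ then, and each booking allows several attempts. Targeted patches may differ from blind ones, so check timing and yield in spare mice first.

Inject AAV-mDlx-ChR2 now, about 200–300 nL beside the labelled area, allow three to four weeks, and pilot one mouse. Compare tdTomato cells with unlabelled pyramidal neighbours, using 5–10 ms blue pulses with the detectors shuttered. Use high-chloride internal to reveal rupture.

If yield is poor, go cell-attached, adding sensory stimulation so there is firing to suppress. Light-evoked spikes that disappear with local gabazine would be strong evidence, while weaker inhibition would be only supportive.

For a small, subthreshold shift, SuperClomeleon is the alternative purchase. Compare neighbours at matched depths, bearing in mind its pH sensitivity and tdTomato bleed-through. If expression fails, puff GABA locally.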